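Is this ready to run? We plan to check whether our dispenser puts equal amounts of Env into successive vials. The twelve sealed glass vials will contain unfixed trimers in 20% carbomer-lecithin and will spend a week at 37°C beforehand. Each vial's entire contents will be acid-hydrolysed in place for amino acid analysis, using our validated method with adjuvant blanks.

Yes, although a protein left warm in a mixture for days does invite a question. Samples go on changing as they stand, which misleads you whenever the assay needs the original form.

Here that would apply to antibody binding. Carbomer-lecithin at 37°C can erase it within three days, even with thermostable trimers, whereas saponin complexes leave about half after a week. Apex and CD4-binding-site signals go together, so your vials may well contain nothing that either antibody recognises.

But you are hydrolysing everything in the vial. Folded, unfolded, clumped and fragmented Env all yield the same amino acids, so losing the trimer cannot change your answer about the dispenser. Run the twelve vials as planned, subtract the blanks, and compare the spread with your filling tolerance.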